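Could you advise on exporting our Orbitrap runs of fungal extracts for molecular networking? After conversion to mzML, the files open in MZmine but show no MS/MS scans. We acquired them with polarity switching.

First check whether the raw files contain MS/MS at all. Polarity switching doesn't itself remove it, but switching methods are often set up as full scan only. Open one in FreeStyle or Qual Browser and look for "ms2" in the scan filters. Data-dependent scans show a "d" and changing precursor masses. If there are none, or only all-ion fragmentation, you'll need to reacquire for standard networking.

If they are there, the conversion probably dropped them. Reconvert with a current ProteoWizard MSConvert, choosing mzML and vendor peak picking for MS levels 1 and 2 as the first filter. Remove any MS level subset filter restricted to level 1. For networking, make separate positive and negative files by converting twice with the polarity filter, into different folders. ThermoRawFileParser is a good alternative if MSConvert gives trouble.

To check the result, open the mzML in SeeMS, or search it as text for the line containing "ms level" with a value of 2. If those scans exist, the problem lies in MZmine. Look at the scan list in the raw data overview, and run mass detection on MS2 as well as MS1. Reasonable starting noise levels are 1E4 to 1E5 for MS1 and zero to 1E3 for MS2, since applying the MS1 threshold to both can empty the fragment spectra.

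Process each polarity separately through chromatogram building, resolving with MS2 pairing enabled, isotope filtering and alignment. Start at 5 to 10 ppm for features, with pairing tolerances of about 0.01 m/z and 0.2 minutes. Export the MGF and quantification table for GNPS feature-based molecular networking, trying one file before the whole batch.

If you must rerun, use separate injections for each polarity, because switching slows the cycle and reduces MS/MS coverage. Start with positive mode, top five selection, stepped normalised collision energies of 20, 30 and 40, and about five seconds of dynamic exclusion. Include a medium blank. Your existing runs remain useful for MS1 comparisons.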